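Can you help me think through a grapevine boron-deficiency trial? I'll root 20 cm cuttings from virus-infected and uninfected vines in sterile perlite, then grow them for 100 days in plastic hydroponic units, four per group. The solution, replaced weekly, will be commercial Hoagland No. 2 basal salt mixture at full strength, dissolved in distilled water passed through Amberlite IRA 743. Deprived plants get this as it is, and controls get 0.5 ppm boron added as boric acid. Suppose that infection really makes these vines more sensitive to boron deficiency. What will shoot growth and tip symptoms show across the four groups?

Standard Hoagland No. 2 basal salt mixture already contains boric acid, about 2.86 mg per litre at full strength, which is 0.5 ppm boron. The Amberlite removes boron from the water, but you put it back when you dissolve the salts. Your deprived plants will therefore receive a fully adequate 0.5 ppm, renewed weekly, and your controls about 1 ppm, which is unlikely to do much harm over 100 days.

Greater sensitivity to deficiency can only show if the plants become deficient. To achieve that, buy a boron-free formulation or make the solution from individual salts without boric acid, add 0.5 ppm to the controls alone, and confirm the difference by leaf analysis.

As planned, none of the four groups should develop the short internodes and tip dieback of boron deficiency. Infected vines may grow less or show viral symptoms, but about equally in both solutions. You would see no infection-by-boron interaction, and would miss the real difference in sensitivity.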